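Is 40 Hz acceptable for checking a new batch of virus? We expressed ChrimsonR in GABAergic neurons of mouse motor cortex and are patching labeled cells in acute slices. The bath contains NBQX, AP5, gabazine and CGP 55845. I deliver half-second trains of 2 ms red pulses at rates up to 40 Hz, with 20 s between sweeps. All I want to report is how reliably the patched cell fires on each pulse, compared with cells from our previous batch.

**Best answer:** With glutamate and GABA transmission blocked, light-evoked spikes reflect the patched cell's photocurrent and membrane properties. That makes an ordinary frequency-following curve the right measurement, and 40 Hz belongs on it.

Fast ChrimsonR trains become a concern when interneurons are used to silence surrounding cortex for one epoch of a task. The circuit may stay inhibited well past the final pulse, contaminating the next epoch. In that setting, you would look for the slowest train that gives full silencing, which can be around 10 Hz.

Your bath blocks both GABA-A and GABA-B receptors, and you are counting spikes in the stimulated cell. Persistent network inhibition therefore has no part in your result.

Carry on as planned. At each rate, divide the number of pulses that evoke a spike by the number delivered, and note latency and extra spikes. Match irradiance, temperature and expression time between batches. Any failures late in a fast train are part of the performance you set out to measure.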